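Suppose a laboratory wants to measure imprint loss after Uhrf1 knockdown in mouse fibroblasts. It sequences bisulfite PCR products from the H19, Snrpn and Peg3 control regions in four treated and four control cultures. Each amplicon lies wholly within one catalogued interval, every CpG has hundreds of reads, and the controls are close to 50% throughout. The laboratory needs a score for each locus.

Each read samples one parental copy. With one copy methylated, 100 × methylated reads / total reads is about 50, falling as the imprint disappears. Averaging across imprinted CpGs therefore measures what remains.

Catalogue filtering undermines that average when informative CpGs were sequenced between or beyond the listed intervals, which then need merging or extending. Here every amplicon is inside an interval, so filtering discards nothing and wider boundaries would add nothing. Keep the coordinates, average the same CpGs in each culture, and subtract the treated mean from the control mean.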